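Salty washes are meant to remove stray antibody from sections of plant cell wall. Some antibodies tolerate them, but others label weakly, probably because salt disturbs their attachment to wall sugars. The observer concludes that little sugar is there.

MES buffer is meant to keep Bacillus cultures mildly acidic. At high concentration it can depress their production of lipopeptides, possibly because of a contaminant or MES itself. The grower concludes that acidity is harmful.

Each mistakes the work of a concentrated background component for a fact about the biology.

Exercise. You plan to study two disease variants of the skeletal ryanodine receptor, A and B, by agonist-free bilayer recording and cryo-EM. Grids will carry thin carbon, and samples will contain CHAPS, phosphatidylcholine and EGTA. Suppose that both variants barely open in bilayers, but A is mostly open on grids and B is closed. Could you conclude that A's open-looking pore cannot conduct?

Solution. The two methods surround the protein with different bulk materials, which may themselves change its state. CHAPS corresponds to the salt and MES, and the two variants may differ in tolerance as the antibodies do. Those additives suppress, whereas this preparation happens to favour opening, probably through the detergent. A may simply be closed in one setting and open in the other, so a non-conducting open state would be an unsupported invention.

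Count the preparation as a possible activator, able to open a sensitized mutant even when wild type stays closed. Add wild type with the same detergent, buffer, carbon support and processing, and interpret both variants against it. Record all three with 2 mM ATP at 40 nM free calcium, since resting traces cannot rank channels that scarcely open. If A is merely the most sensitized, it should conduct and be the most active of the three, although its open probability need not equal its particle fraction.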